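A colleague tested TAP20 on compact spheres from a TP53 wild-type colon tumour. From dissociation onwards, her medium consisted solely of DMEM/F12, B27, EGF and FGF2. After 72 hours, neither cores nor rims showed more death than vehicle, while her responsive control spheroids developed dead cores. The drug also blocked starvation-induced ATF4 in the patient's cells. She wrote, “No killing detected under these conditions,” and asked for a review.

Her conclusion stands. A negative needs repeating with and without Y-27632 when that survival supplement was present during dosing, because it can conceal core death from GCN2 inhibition. Her recipe never included it, so there is nothing to wash out. Compact spheres need no added starvation, and her controls show that the drug worked and death was detectable. She should report the result as written, with the dose, medium and TP53 status. Responses are mixed across laboratories, so she should check each further culture against the same controls.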